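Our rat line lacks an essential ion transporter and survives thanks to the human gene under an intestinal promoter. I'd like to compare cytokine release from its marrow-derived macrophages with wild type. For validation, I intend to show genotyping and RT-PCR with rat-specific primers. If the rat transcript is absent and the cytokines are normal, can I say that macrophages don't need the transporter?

A rescue transgene with a "tissue-specific" promoter can be expressed outside its intended tissue. This happens in gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice, whose marrow-derived macrophages express human CFTR, so their normal responses cannot show that CFTR is dispensable. That doesn't establish the same for your rats, but your planned validation would miss it.

Use primers that recognize both the rat and human transcripts. Run RT-PCR on DNase-treated RNA from differentiated knockout and wild-type macrophages side by side, and sequence whatever amplifies. Include a reaction without reverse transcriptase, since stray transgene DNA can mimic a transcript. Human sequence in the knockout, with that reaction blank, means your macrophages express the rescue gene.

If the cells prove to lack both versions of the transporter, with positive controls working, the line is a reasonable choice. If they express the human version, drop the claim and try a small experiment with mutant donors lacking the transgene, where survival permits. Run the two-species assay before you spend anything on cytokine kits.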